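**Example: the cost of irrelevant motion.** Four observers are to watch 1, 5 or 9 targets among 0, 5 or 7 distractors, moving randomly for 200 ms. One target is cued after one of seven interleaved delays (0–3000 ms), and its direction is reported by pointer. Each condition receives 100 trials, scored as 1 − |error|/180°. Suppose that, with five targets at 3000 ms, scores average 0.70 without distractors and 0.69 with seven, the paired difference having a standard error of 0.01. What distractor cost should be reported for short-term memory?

Consider what your observer goes through. They see 200 ms of motion and, because delays are interleaved, must try to retain all five targets without knowing when the cue will come. The sensory trace fades within roughly a second, so by three seconds they are relying on short-term memory, the state you want.

Could they have forgotten so much by then that distractors have nothing left to spoil? Random pointing gives a mean error of 90° and a score of 0.50. Your observers score 0.70, an error of 54°, so there is ample room to get worse.

Distractors could also interfere during viewing, before storage begins. That would complicate attributing a large cost to memory, but here there is almost no cost to apportion, and the short delays let you check for an early effect.

I would report a cost of 0.01 ± 0.01 (standard error), or 1.8° of extra error, which is not detectably different from zero for five targets and seven distractors at three seconds. If the standard error is across your four observers, the 95% interval is about −0.02 to 0.04. The estimate is 5% of above-chance performance, although a cost of up to about 20% remains compatible with the data.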